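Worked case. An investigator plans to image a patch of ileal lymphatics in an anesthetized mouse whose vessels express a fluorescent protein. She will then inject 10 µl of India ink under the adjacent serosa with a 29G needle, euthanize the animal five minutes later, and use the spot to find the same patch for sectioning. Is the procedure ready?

Whenever a visible substance is placed in tissue, ask whether the result depends on its being carried somewhere. If so, a substance that remains behind can make a working pathway seem absent.

This is a real hazard in mapping intestinal nodes. India ink and graphite do not visibly drain from the mouse subserosa, while 2% Evans blue and Chicago blue spread too widely. That task calls for Chinese calligraphy ink, which stays local and marks the node in seconds.

A false negative of this kind requires a journey, however, and her procedure contains none. Fluorescence reveals the vessels, and the ink is read exactly where it is deposited. Since India ink forms a local spot, she should inject it as planned and cut her tissue block beside the mark.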